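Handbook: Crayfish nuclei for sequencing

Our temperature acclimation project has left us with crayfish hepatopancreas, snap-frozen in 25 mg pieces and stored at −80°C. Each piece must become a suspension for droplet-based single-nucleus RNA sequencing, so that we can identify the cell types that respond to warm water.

1. Thaw the piece directly in ice-cold salt-Tris buffer without Tween-20. Thawing frees nuclei from fragile tissue, and the customary detergent can then ruin them.
2. Mince for one minute and pipette for another to disperse the tissue. Skip any lysis incubation.
3. Strain through 40 µm and then 20 µm mesh, because debris blocks microfluidic channels.
4. Stain a preparation from spare tissue and confirm that the nuclei are free and smooth before using project samples. This advice rests on qualitative experience with shrimp, so crayfish needs checking.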